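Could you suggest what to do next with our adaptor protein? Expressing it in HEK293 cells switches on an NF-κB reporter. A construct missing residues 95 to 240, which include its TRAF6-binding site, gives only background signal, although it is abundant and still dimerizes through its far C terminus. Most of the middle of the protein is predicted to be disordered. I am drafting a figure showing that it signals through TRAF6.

Your deletion removes 146 residues, whereas a TRAF6-binding motif spans fewer than ten. It also gives the adjoining sequences new neighbors, which can silence a signaling element you never removed. Dimerization at the far end cannot exclude this, so hold the figure.

1. Shorten one isoform stepwise from each end, using a common tag. Any active fragment lacking 95 to 240 shows that the interval is dispensable. Check that it keeps the original cell specificity.
2. Make consecutive 15-residue deletions from about 50 to 285, and subdivide the inactive ones.
3. Calculate (mutant − empty vector)/(wild type − empty vector) for each transfection, using replicates to separate weak signaling from none.
4. Replace each required stretch with equally long scrambled and unrelated sequences. Restored signaling suggests a spacer. Assay any other output separately, since it may depend on the sequence.
5. If only a flank is required and it signals alone, assign the activity there.

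Finally, mutate several individual TRAF6 contacts and confirm lost binding in your cells. Signaling that persists argues against TRAF6, without identifying the real partner.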